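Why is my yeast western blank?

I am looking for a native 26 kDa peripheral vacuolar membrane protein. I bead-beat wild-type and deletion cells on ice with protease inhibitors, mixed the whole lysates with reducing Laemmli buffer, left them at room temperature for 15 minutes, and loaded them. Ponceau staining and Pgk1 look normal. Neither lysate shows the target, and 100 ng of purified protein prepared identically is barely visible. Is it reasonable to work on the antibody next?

Yes, detection is the sensible place to start. A membrane-associated protein, even a small globular one, can lose its band through boiling in sample buffer, so heated samples would call for an unheated comparison first. Yours went from ice to room temperature to the gel, which rules out that cause.

The useful clue is your weak standard. A good antibody usually detects 100 ng easily, and a lysate lane may hold far less of the target. Check that proteins near 26 kDa are retained on the membrane, that the secondary matches the primary, and that the substrate works. Then titrate the primary against a dilution series of purified protein, trying an overnight incubation at 4 °C. If sensitivity remains poor, try another antibody.

Once the standard is easy to see, spike known amounts into deletion lysate to find your detection limit, and repeat the experiment. A membrane fraction may help if the protein is scarce. Accept a band only if the deletion strain lacks it, and until then describe the protein as not detected.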